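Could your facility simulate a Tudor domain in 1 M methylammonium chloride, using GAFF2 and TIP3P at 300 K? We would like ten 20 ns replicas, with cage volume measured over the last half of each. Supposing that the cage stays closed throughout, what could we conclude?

With a blank result at high loading, we first ask whether the additive could have tied itself up in clusters. Soap-like compounds, for instance, can give falling signals in a lipid-binding assay, probably because clusters trap and dim the fluorescent reporter. In simulations, protonated isoindoline π-stacks at 1 M despite its charge, depriving the cage of free probes unless repulsive ring-centre dummies are added.

That stacking requires aromatic rings, however, and methylammonium has none. You could conclude that this probe, at its stated concentration, did not open the cage in the time sampled, though a probe more like its ligands still might. We will run the job as requested, with ordinary parameters.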